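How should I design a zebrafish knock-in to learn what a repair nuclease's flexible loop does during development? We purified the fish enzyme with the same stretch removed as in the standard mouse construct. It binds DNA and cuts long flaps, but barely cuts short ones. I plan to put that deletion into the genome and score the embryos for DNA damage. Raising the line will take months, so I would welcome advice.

Validate the allele first, or your embryos may report on one lost DNA contact at the loop's boundary. Binding and long-flap cutting can both survive such a loss. Find edge contacts in a DNA-bound structure, then purify three variants: an interior deletion keeping them, your deletion with only the suspect restored, and that residue changed to alanine in full-length enzyme. Compare short-flap cutting across a thousandfold dilution series. If only the alanine variant among these struggles, the hinge explains your defect. Knock in the interior deletion, since the body could still matter in animals.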